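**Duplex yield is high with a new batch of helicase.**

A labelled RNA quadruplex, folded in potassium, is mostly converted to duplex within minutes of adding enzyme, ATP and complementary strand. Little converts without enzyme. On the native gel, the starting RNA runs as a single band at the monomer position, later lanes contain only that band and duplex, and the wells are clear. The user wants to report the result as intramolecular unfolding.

Intramolecular and intermolecular quadruplexes give identical trapped duplexes, so product can mislead when both forms are present. Here the RNA starts entirely as monomer and no slower species appears beyond the duplex, so the usual interpretation holds. Measure the duplex (D) and monomer (M) bands, subtract background, and plot D/(D + M) against time beside the enzyme-free control. Confirm the difference across replicates and report it as helicase-driven intramolecular unfolding. This substrate needs no further correction, although each new sequence should be inspected for a slow band.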